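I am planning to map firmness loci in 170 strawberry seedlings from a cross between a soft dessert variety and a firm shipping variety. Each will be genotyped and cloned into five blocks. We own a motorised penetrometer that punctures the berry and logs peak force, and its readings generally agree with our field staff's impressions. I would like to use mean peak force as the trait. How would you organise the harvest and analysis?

Add hand scores for skin and flesh, and compare them with peak force before committing to it. In soft to very firm strawberry families, trained assessors reveal associations that a non-destructive compression tester misses despite correlating with them, so agreement with your staff is insufficient. Penetrometers reportedly do detect firmness loci, but how they rank against scoring is unsettled.

Train everyone on shared nine-point scales, fragile to strong for skin and soft to firm for flesh. On picking day, score three ripe primary or secondary berries per plant where available, noting date and assessor. Both methods damage fruit, so if one spoils a berry for the other, puncture matched berries from that plant and picking.

Fit a mixed model per trait, testing date, assessor and block by likelihood ratio, and take adjusted means weighted by replication. Calculate H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate number. Then correlate genomic predictions with held-out means over 100 random 80:20 splits.

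Lead your mapping with the two scores unless peak force equals them on both criteria.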